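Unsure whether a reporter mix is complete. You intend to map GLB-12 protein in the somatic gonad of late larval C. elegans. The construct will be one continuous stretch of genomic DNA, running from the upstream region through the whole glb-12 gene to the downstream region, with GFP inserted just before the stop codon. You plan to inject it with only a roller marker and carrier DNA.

Check what lies between the flanks. Trouble arises when the glb-12 gene body is replaced by a cDNA, sensor or other sequence lacking its native introns. On arrays, the flanks need those introns to drive somatic gonad expression, and such constructs can yield marker-positive animals with no gonadal signal. Co-injecting the introns as short PCR products remedies that.

Your insert is the uninterrupted genomic gene apart from the terminal tag, so it already carries all the native introns. The mix is missing nothing.

Follow the normal routine. Verify the junctions and the GFP reading frame by sequencing, inject young adults, pick rolling progeny, and keep several independent lines that transmit the array. Mount larvae of the desired stage and look at the somatic gonad directly, using nontransgenic animals to judge autofluorescence. Examine several animals per line, because arrays are lost in some cell divisions and an occasional dark cell is expected.

Inject the genomic fusion with the marker and carrier DNA alone.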